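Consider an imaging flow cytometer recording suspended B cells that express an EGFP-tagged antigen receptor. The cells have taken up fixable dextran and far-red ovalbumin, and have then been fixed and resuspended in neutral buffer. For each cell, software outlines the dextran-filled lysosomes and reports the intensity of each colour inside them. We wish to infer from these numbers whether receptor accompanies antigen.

Background-subtracted green intensity is proportional to N × f, where N counts intact tags and f ≈ 1/(1 + 10^(6 − pH)). At pH 5, f is about 0.09, so weak signal implies few tags only if f is known to be high. Fixation and neutral suspension do not guarantee that. Therefore, permeabilize one aliquot in neutral PBS with saponin at 0.25 mg/mL for 20 room-temperature minutes, and acquire it and an untreated aliquot identically in neutral buffer. Detergent cannot increase N, so brighter lysosomes indicate masked tag. Check this empirically, because unmasking is sparsely documented and acidity after fixation is unconfirmed.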